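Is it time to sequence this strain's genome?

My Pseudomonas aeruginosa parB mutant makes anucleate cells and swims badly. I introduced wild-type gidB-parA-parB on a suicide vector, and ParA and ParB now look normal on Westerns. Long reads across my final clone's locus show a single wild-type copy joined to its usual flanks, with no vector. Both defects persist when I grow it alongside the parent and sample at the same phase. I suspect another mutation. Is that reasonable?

Yes, go ahead. Persistent defects can mislead when the strain carries added par copies, on a plasmid or in a single-crossover duplication. An integrant can fail to recover even with normal-looking protein bands, so it needs resolving before you blame anything else. Your reads show that this clone already has its native locus back, which removes that concern. Sequence its genome together with those of the original mutant and the parent. Prioritize variants shared by the two defective strains and absent from the parent, then repair each candidate and rescore segregation and swimming.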